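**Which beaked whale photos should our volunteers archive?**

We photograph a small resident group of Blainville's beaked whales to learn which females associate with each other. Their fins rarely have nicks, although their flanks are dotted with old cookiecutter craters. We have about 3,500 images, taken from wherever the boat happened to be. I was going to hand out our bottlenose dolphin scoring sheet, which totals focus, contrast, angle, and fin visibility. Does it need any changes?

**Best answer:** Yes, split that total into two grades. A crater can be easier to see when the animal is angled toward or away from you, probably because shading brings out its depth. Your sheet penalizes those very pictures.

Archive every image with legible detail, even distant or finless ones, plus clear shots of unmarked animals. Don't let volunteers delete different angles as duplicates.

For the body grade, add focus (1 excellent, 4 moderate, 9 poor) and contrast (1 ideal, 3 reasonable, 9 poor). Read 2–4 as excellent, 5–7 as good, 10 as fair, and 12 upward as poor.

For the fin grade only, also add angle (1 perpendicular, 2 slight, 9 oblique) and visibility (1 complete, 8 obstructed). A flawless oblique shot totals 12, already poor, so this number must never decide which scar images survive.

Have two people confirm each match from several marks, at least one conspicuous. The evidence for angled views is qualitative and comes from another species, so track familiar craters through several surfacings to find your own limits.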